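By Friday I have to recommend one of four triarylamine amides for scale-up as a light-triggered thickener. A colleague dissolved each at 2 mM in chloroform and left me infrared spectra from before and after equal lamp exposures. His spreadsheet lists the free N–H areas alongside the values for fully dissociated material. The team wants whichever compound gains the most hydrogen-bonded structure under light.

Ranking by N–H loss could simply reward oxidation. A few percent of radical cations can affect several times their number of molecules, apparently in mixed-valence aggregates, so deducting radicals won't rescue the ranking. I will calculate 1 − (measured area/dissociated area) and mark every light-induced gain "at most". Such limits cannot identify a winner.

I will shortlist compounds whose 3290 and 1655 cm⁻¹ bands grow beyond matched dark samples, then require confirmation by scattering. Bands near 3200 and 1566 cm⁻¹ earn no credit. Their assignment to oxidation covers few compounds, so I will check it by EPR.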